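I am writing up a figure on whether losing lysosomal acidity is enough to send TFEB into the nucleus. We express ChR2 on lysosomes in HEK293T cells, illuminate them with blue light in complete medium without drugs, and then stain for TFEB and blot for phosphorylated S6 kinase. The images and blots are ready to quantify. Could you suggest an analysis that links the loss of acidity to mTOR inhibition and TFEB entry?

First establish which way the pH moved, because your treatment probably made the lysosomes more acidic. Although ChR2 conducts protons, it acidifies the lumen while V-ATPase works and alkalinises it only when that pump is blocked. Cation efflux may ease the voltage opposing the pump, though this is unproven. ChR2 inhibits mTOR and moves TFEB despite this initial acidification, so neither response demonstrates lost acidity.

1. Check your existing system. Load 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Brightening over roughly one to three minutes means acidification. Repeat with bafilomycin A1; a reversal implicates V-ATPase. Avoid pHluorin here, since imaging it opens ChR2.
2. To ask your actual question, express the chloride pump NpHR3.0, tagged with mCherry and targeted to lysosomes, together with lysosomal pHluorin. Stimulate at 594 nm and image with dim 488 nm light. Progressive brightening indicates alkalinisation without inhibitors.
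3. Divide background-subtracted fluorescence by its prestimulation value to obtain F/F0. Choose the lowest power that gives a clear response while equally illuminated tag-and-reporter cells stay flat. Calibrate before quoting pH units.
4. For longer treatments, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which cells can tolerate for six hours. Measure pH at your harvest times, because the duration of the shift is not established. Reduced DQ-BSA degradation offers a slower supporting check.
5. Then quantify the nuclear-to-cytoplasmic TFEB ratio and phosphorylated over total S6 kinase. Include dark, plasma-membrane opsin and nonconducting opsin controls.

Whether NpHR3.0 moves TFEB is an open question, and the pH evidence is limited to one cell line. Even a positive result leaves voltage and other ions as possible causes, since these controls test only location and ion flow. Describe your present figure as a response to lysosomal ChR2 activation.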